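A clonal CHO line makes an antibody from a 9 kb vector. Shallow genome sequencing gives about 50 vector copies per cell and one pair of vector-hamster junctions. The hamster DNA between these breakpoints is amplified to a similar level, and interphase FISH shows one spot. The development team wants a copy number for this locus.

Start from what each structure contributes. An array of A vector-hamster repeats supplies A vector copies and about A copies of each junction. A head-to-tail array of B vectors supplies B copies but only two host junctions, which shallow sequencing can miss. Depth therefore measures T = A + B, while the breakpoints may describe only A. One spot cannot establish B = 0, since neighboring arrays merge and faint ones disappear. Similar vector and flank depths are also too imprecise to establish it.

Two unknowns require another measurement. Cut once within the vector and probe a Southern blot for vector sequence. Alternating repeats yield junction bands predictable from the breakpoints, while head-to-tail repeats yield 9 kb bands. Circles do too, so check for them with a noncutting enzyme. The junction bands' share of the signal, f, approximates A/T. Hence A ≈ fT, and if f were 0.4, the mapped array would hold about 20 copies.

Check A by two-color fiber-FISH with vector and flank probes. Classify about a hundred vector-positive fibers, including those lacking flank signal, and use the highest repeat counts because fibers break.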